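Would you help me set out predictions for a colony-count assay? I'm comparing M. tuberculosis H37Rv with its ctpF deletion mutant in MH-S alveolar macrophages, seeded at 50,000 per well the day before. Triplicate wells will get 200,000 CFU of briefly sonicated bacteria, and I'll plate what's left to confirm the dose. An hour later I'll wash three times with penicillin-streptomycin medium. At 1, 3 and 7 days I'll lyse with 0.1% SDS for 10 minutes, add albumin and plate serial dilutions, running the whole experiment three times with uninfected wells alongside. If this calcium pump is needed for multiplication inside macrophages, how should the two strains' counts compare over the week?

Each count reflects how many bacteria entered the cells and how they fared afterwards. Could unequal uptake or washing masquerade as a growth defect? Both strains receive the same verified dose, about four bacteria per seeded cell, and identical handling, so a large difference is unlikely. More importantly, M. tuberculosis takes roughly a day or longer to double in macrophages, so your day 1 count is a reasonable measure of each strain's starting load. An uptake difference would shift a curve up or down on a log plot while leaving its slope essentially unchanged. Dividing the later counts by each strain's own day 1 value removes it.

If CtpF is needed for multiplication, expect similar counts on day 1, a gap emerging by day 3 and the widest separation on day 7. H37Rv should rise by very roughly tenfold or more, while the mutant rises much less, stays level or declines. The mutant should show a consistently smaller increase from day 1 to day 7 in all three experiments.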